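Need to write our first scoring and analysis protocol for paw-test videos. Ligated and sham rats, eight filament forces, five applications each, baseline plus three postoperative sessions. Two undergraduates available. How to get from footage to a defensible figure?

I'd have both students independently score every video blind, then plot response frequency and intensity against force. That's 160 trials per paw per rat, so time a pilot first. If it's too much, split the rats, balanced by group, with 20% overlap.

- Define a response as brisk withdrawal, shaking or licking during application or immediately on removal. Mark walking, slips and obscured paws as unscorable, and fix exclusions beforehand.
- Grade intensity too, since frequency saturates at strong forces: 0 nothing, 1 twitch, 2 withdrawal, 3 moving away, 4 licking or biting.
- Code and shuffle the files to hide group and session. Paw posture can still reveal ligation, so report that limitation.
- Train on about 50 practice clips, aiming for Cohen's kappa of 0.8 (weighted for grades). Recheck weekly, and record agreement before settling disputes blind.
- Enter one row per application, with video code, paw, force, trial, scorer, response, grade and timestamp.
- Fit a logistic mixed model with group, session, their interaction and log force, plus random intercepts for rat and session within rat. Compare groups' changes from baseline, with Holm correction. Each rat's area under the curve, analysed by repeated-measures ANOVA, is a simpler alternative.
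- Show four force-response panels, one per session, with group means and 95% confidence intervals, plus individual rats' areas over time. Your n is the number of rats.

Shams with a transverse process removed can remain hyperalgesic at two weeks despite normal thresholds. This varies between labs, so before calling yours recovered, include forces well above baseline threshold and compare the change in intensity area over that range with naive rats'.

When filming, show a coded filament card before each series, because the hairs look alike on video.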